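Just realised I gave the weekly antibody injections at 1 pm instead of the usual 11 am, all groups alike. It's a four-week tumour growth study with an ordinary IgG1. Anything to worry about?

No, there's nothing to worry about. An ordinary IgG1 has a half-life of days, so two hours in a weekly schedule makes a negligible difference to exposure, and all groups were treated alike. Note the actual time in the study record and give the next dose at 11 am as usual. If you have a timed PK bleed after this dose, count from 1 pm.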